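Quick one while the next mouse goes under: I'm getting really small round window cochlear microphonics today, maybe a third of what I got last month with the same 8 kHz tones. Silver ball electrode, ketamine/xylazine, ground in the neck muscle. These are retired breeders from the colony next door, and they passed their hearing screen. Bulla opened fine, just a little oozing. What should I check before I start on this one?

Check for fluid in the round window niche first, since even a little blood or seepage can shunt the signal. Stop the oozing, wick the niche dry with a paper point, and set the ball lightly on the membrane, clear of bone. If the response jumps back, that was it. Clear fluid that keeps returning suggests a punctured membrane.

Next I'd suspect the mice, if they're older or a different strain than last month's. The round window microphonic comes mostly from basal outer hair cells, even at 8 kHz, so they could pass a click or low frequency screen and still give small responses. Before opening this one, run DPOAEs or an ABR at 32 kHz or above if you can.

While it goes under, confirm the speaker level with a microphone, compare gain and filters with last month's, and make sure you aren't averaging alternating polarities, which cancels the microphonic. Check that the ball is clean and the ground is in moist muscle, and keep the mouse at 37 °C, as an open bulla cools quickly.

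If it's still small with a dry niche, record a level series and try a young mouse on the same rig today. A normal response there points to the breeders, while another small one points to the setup.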